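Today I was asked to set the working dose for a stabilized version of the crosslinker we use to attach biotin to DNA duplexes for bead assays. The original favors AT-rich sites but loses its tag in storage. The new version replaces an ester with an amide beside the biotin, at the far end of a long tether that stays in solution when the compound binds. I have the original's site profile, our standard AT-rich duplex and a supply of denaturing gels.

My first question is whether the standard duplex is still a fair substrate. It might not be if stabilization had removed a group that reads the DNA. A charged group in the minor groove can both favor AT pairs and exclude GC pairs, so losing it may reverse the preference. The evidence for that is narrow, but such a change would justify comparing both compounds across GC-substituted sites.

Here the altered bond sits beside the biotin, out in solution. Both versions of that bond are neutral, and everything that touches DNA is unchanged. No attraction has been lost and no clash has been relieved. I can use the existing site profile and do an ordinary titration.

1. I will anneal one batch of the standard duplex and divide it into equal portions in our normal buffer.
2. I will prepare a twofold dilution series of the new compound spanning our customary dose. An untreated sample will give the background, and fresh original will serve as the positive control.
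3. I will incubate everything for the normal time, stop the reactions together and separate the products on a denaturing gel.
4. After subtracting background, I will divide each crosslinked band's intensity by the sum of the crosslinked and uncrosslinked intensities. I will plot that fraction against concentration.
5. I will pick the lowest concentration that meets our usual yield requirement and confirm it with independently prepared reactions.
6. I will remove free reagent and check that the product binds streptavidin beads, since the tag is the part that changed.

If the yield is low, I will check stock concentration, solubility and annealing first. Once the yield and bead capture are satisfactory, I will enter the dose in our protocol and keep the same duplex design.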